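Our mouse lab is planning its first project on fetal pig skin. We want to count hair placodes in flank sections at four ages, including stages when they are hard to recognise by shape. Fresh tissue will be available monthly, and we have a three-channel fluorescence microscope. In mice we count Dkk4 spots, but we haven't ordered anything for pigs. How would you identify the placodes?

**Best answer:** Whichever gene you choose, its reputation will have been earned in a different species. Conserved anatomy and signalling don't guarantee that any individual marker is conserved. If your usual one is scarce in pigs, you will miss the youngest placodes, where shape can't help, and date their appearance too late.

DKK4 is known to fail in this way in humans. Uncultured fetal placodes show only background staining, although they express other WNT targets and whole skin can give an RT-PCR band. The reason is unknown, so I can't tell you whether pigs resemble mice or humans. Run a pilot that will make sense even if DKK4 is blank.

Look first at any pig expression data, checking raw counts and the fraction of placode cells that are positive. Order pig probes for EDAR and SHH, which mark both mouse and human placodes, and try them beside DKK4 on uncultured skin old enough to have recognisable placodes.

For a positive control, adapt the human induction method. Keep skin on filters at 37°C for about 20 hours in DMEM with 5% fetal bovine serum, 250 ng/mL WNT3A and 500 ng/mL RSPO2, alongside vehicle. If stimulated pig skin stains and native placodes don't, native DKK4 is below detection. If both are blank, the probe or stimulation remains in doubt. Base your counts only on markers that label the uncultured placodes.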